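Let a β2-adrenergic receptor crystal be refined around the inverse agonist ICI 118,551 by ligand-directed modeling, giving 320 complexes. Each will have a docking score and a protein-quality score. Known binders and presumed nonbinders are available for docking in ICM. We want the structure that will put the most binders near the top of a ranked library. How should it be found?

Screen the best-scoring model of each contact pattern, together with the crystal. This follows from how the models arise.

Each pocket is shaped around one molecule, so its scores and pose describe that one complex. Screening measures how it orders many molecules. The first need not predict the second, and in β2 with ICM some crystal-like models fall below the crystal while some differently posed models surpass it. We must therefore measure screening directly, on plausible and varied candidates.

For plausibility, keep the top 25 by the equally weighted, normalized scores. For variety, let A and B be two complexes' sets of contacts, labeled by residue and type, and define d = 1 − |A ∩ B| / |A ∪ B|. Cluster at about d = 0.6. Screen every cluster's leader, lone members included, taking each compound's best of three dockings. This outperforms selection by score alone and usually improves on the crystal.

Superiority to a crystal-pose filter doesn't follow. To judge one, select winners from a few passing models and equally many failing leaders on half the compounds. Compare them and the crystal on the rest, bootstrapping for noise. Take the crystal if it wins. Otherwise, drop the filter only if a failing model wins beyond noise.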